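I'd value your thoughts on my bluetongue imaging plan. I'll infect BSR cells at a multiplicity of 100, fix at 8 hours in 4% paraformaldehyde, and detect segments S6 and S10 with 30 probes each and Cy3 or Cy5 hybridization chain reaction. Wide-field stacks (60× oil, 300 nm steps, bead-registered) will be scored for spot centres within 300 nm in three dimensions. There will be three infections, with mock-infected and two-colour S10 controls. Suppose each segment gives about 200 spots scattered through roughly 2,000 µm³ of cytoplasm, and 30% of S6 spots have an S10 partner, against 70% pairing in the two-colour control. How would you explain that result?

My first question is whether that many spots could pair by chance. Two hundred S10 spots in 2,000 µm³ is 0.1 per µm³, and a sphere of radius 300 nm holds about 0.11 µm³. So roughly 1% of S6 spots would have an accidental partner. To reach 30%, both segments would have to be crowded into about 3% of the cytoplasm, whereas yours are scattered through it. Chance overlap is far too small to explain this.

The two-colour control shows that you recover about 70% of pairs when both labels are on the same RNA. If detection is similar for the two-segment comparison, 30 divided by 70 gives a corrected figure of roughly 40%.

I would read this as real association. At 8 hours, roughly two-fifths of S6 spots share a site with S10, as expected if segments gather into common complexes or assembling particles, although a 300 nm threshold does not demonstrate direct RNA contact.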